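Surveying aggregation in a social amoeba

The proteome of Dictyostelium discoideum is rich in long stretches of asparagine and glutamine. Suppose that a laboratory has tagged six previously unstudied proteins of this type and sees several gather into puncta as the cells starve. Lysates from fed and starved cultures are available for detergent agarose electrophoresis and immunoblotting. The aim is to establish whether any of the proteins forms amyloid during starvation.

Each lysate must be examined both unheated and boiled, and a high-molecular-weight smear in either aliquot counts as evidence of amyloid. The customary requirement for an unheated smear that collapses on boiling is too narrow for unknown proteins. Some amyloids dissolve only partly in boiling SDS, and some do not migrate until heated, possibly because heat breaks oversized assemblies into smaller polymers. Boiling everything is no solution, as it erases heat-sensitive amyloids.

Clear the lysates gently, at about 1,600 g for 10 minutes, to keep large assemblies in suspension. Bring them to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol. Incubate one portion at room temperature and another in boiling water for about 7 minutes. Separate the pairs in adjacent lanes of 1.8% agarose containing 0.1% SDS, with soluble and heat-sensitive amyloid controls, and include the wells in the transfer. Once collapse of the amyloid control has confirmed adequate heating, interpret each pair as follows.

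| Unheated | Boiled | Interpretation |
|---|---|---|
| Smear | Monomer | Conventional amyloid |
| Smear | Smear, with or without monomer | Heat-resistant amyloid |
| Blank, monomer or well signal | Smear | Heat-resistant amyloid |
| Monomer only | Monomer only | No amyloid detected; liquid condensates possible |
| Nothing migrates | Nothing migrates | Check expression, clearing losses and transfer |

The heat-resistant patterns rest on limited, qualitative evidence, and their frequency is unknown. Nor does resistance to SDS establish amyloid structure. Positives should therefore be supported by finding cellular assemblies that bind thioflavin T and withstand 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. The latter test is inadequate alone, because gel-like condensates may pass it.

Every construct needs its own pair of lanes, since a fragment can behave differently from the whole protein. A negative applies only to the strain and conditions examined, as some domains cannot nucleate without a pre-existing prion.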